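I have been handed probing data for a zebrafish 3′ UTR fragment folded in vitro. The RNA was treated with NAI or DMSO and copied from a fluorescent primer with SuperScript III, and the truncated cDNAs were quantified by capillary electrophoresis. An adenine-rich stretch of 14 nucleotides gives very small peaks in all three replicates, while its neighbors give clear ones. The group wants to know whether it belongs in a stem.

Can I trust quiet adenines? I would hesitate if TGIRT-III had been reading NAI adducts as mutations, because even unpaired adenines can respond weakly in that combination. These peaks, however, count reverse-transcription stops, and flexible adenines generally give strong NAI signals by that readout. I have no reason to treat them specially.

I will subtract the DMSO trace, correct for signal decay, normalize all four bases together and fold with the full profile. If the stretch remains low and has a plausible partner, I will report it as probably paired.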